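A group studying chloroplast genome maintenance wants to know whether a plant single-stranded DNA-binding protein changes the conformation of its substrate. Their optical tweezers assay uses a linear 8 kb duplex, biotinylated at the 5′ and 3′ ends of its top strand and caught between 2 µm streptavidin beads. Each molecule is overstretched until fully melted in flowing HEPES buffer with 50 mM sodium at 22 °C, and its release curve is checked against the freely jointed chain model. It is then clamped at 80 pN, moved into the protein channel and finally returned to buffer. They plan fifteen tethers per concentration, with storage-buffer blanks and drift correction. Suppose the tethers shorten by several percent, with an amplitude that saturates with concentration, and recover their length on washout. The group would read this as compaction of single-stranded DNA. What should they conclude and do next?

An 8 kb single strand at 80 pN is roughly 4.5 µm long, so shortening by several percent means a movement of one or two hundred nanometers. Protein coating the beads would contribute only nanometers, and the strand is stiff enough at this tension that a small force error could not supply the difference. Drift and storage-buffer effects are already controlled, and drift would hardly saturate with concentration and reverse on washout.

The most serious rival is duplex re-formation, since a protein that promotes annealing could also shorten a tether. Here, however, only the top strand is anchored, so full melting in flow lets its complement wash away, and the release curve checks each molecule for substantial remaining duplex. Moreover, 80 pN lies above the overstretching transition, where any residual paired segment would be nearly as long as single-stranded DNA. Hairpins open at far lower forces and are equally implausible.

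The protein might instead stick DNA to a bead or bridge distant segments, but capturing slack against 80 pN is very unfavorable and would tend to produce irregular jumps rather than a reproducible plateau. That leaves a local change in the bound strand as much the likeliest cause. The remaining risk is overinterpretation, because extension alone cannot distinguish bending from reduced spacing between nucleotides, and high tension may suppress wrapping modes available in the chloroplast.

The group's reading is sound: the protein reversibly compacts single-stranded DNA, in the sense of reducing its extension at 80 pN in this buffer. They should complete the fifteen tethers per concentration as planned, fit the corrected amplitudes against concentration, and report the maximal shortening and an apparent half-saturation concentration at that force.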